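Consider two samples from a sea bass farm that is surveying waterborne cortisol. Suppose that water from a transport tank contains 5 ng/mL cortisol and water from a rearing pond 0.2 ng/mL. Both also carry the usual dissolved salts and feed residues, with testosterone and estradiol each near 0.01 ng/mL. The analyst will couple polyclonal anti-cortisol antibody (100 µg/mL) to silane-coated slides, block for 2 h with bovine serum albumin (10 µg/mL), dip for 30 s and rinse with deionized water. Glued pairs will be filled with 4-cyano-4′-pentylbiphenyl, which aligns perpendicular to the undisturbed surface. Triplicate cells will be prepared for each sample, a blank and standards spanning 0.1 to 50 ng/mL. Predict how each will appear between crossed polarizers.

When the liquid crystal stands perpendicular to the slides, light travels along its optical axis without a change in polarization, and the second polarizer blocks it. Cortisol binding to the immobilized antibody alters the surface and disturbs this alignment. The tilted regions are birefringent and transmit light, so the bright area increases with cortisol until the response saturates.

Could the other steroids produce the same appearance? They would need to occupy a comparable number of antibody sites. Testosterone and estradiol are each 20 times less concentrated than cortisol in the pond and 500 times less in the tank, and anti-cortisol antibodies generally bind them far more weakly. Even a generous 10% cross-reactivity for both would add only 0.002 ng/mL of apparent cortisol, or 1% of the pond value. Albumin blocking limits nonspecific adsorption, and the rinse removes salts and loosely held feed residues. These substances should not change the reading.

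The blank should therefore be essentially dark. The pond sample, at 0.2 ng/mL, should be mostly dark with at most scattered bright specks, close to the lowest standard. The transport tank sample, at 5 ng/mL, should be clearly brighter, with more extensive bright or coloured domains, and the standards should brighten progressively towards 50 ng/mL. Comparing the mean bright area of the triplicates with those standards should place the tank water well above the pond water, consistent with its 25-fold higher cortisol.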